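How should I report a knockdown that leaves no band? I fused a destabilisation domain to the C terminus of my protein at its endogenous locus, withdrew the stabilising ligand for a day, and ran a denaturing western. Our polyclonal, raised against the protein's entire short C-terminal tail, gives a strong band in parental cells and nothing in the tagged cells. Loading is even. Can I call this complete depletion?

Not yet, because you have not shown that this serum can see the fusion. A polyclonal against a short tail may be dominated by very few epitopes. If binding needs the free terminal carboxyl group, adding a tag abolishes it even though every native residue remains, and boiling in SDS cannot bring it back. You could get that empty lane with no depletion at all.

1. Obtain an antibody against a region away from the tag. An anti-tag antibody will also reveal the fusion, but cannot rule out leftover untagged protein.
2. Prepare parental and tagged cells, each with and without ligand, and run the four lysates on replicate blots.
3. Probe one blot with the independent antibody and the other with your serum.
4. Look first at tagged cells kept in ligand. You need a band at the native apparent mass plus the tag mass. Everything else depends on finding it.
5. If only the independent antibody shows that band, keep the serum solely for checking for remaining native protein. If both show it, either is suitable. If neither does, expression is unconfirmed and you cannot assess depletion.
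6. With an antibody that sees the fusion, calculate depletion as 1 − (signal without ligand / signal with ligand). Use loading-normalised signals from tagged cells, within the linear range.
7. Dilute the ligand-treated tagged lysate to find your detection limit. If a tenfold dilution is the last one visible, an empty lane supports roughly 90% depletion or more. Parental dilutions only tell you about detection of the native protein.
8. Inspect smaller bands, since processing can separate part of the protein from its degron. Fragments that shift relative to parental cells still carry the tagged end.

The evidence for this failure is thin, its frequency is unknown, and the carboxyl explanation is untested. Your paired blots will show whether it affects your serum.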